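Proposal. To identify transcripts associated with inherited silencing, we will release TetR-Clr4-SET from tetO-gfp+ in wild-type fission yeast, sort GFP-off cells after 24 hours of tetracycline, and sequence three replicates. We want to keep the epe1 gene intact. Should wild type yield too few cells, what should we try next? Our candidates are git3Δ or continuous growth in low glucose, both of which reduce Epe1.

Review. Both fallbacks are meant to improve retention, but both would operate throughout establishment too. Survivors of a selection are only comparable if they entered it in comparable states. Otherwise, the final pool can reflect an unusual beginning. Here, the sorted cells might be an atypical minority, or cells that simply divided less, and their nutrient-response transcripts could be published as a memory signature.

In fact, neither fallback reproduces epe1Δ at this reporter. Both weaken silencing before tetracycline, despite increasing spreading at the mating-type boundary. The evidence is limited and the cause unknown. Low glucose does slow the subsequent decay, but it also slows growth. Expressing yield relative to the starting off fraction would not remove these differences.

I would first scale up the wild-type culture or, if the gene can be spared, use epe1Δ. Before booking a sort for either fallback, run cytometry without tetracycline, gating at the 99th percentile of GFP-negative cells and comparing whole distributions with silenced wild-type and unsilenced controls. If the baseline is shifted, do not sequence late off cells as a memory population. A distinct off population could be sorted before release, checked for H3K9 methylation by ChIP, and followed with and without tetracycline, but that approach is unvalidated and would describe only that subset.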